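How much can a well-behaved control tell you? People sequencing avian reovirus can get mostly viral reads from a culture-adapted strain, possibly because its titer is high. Field isolates prepared identically often give a few percent, probably because host material comes along. Plan from the control, and you buy too little sequencing.

More broadly, an estimate taken from one class of sample paints every other class in its own image.

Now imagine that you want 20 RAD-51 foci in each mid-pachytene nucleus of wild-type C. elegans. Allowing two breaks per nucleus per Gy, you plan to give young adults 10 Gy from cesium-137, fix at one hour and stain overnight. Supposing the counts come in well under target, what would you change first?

Ask where that allowance came from, because an inherited rate promises you its source's performance. Crossover markers and mammalian cells stand in for the adapted strain, and your foci for the field isolates. Believe the promise, and you may discard perfectly good slides. But the match stops there. The sequencers can recover yield with better cleanup, while you may have nothing wrong with your preparation. We don't know whether the missing breaks never form or escape being counted.

So change the dose first. These nuclei can acquire just 0.7 foci per Gy, about a third of what you allowed. With endogenous foci, about 12 at 10 Gy is unremarkable, and 25 takes around 30 Gy. Subtract five from your target, divide by 0.7, and you get about 21 Gy. Laboratories don't all agree on this, so check a series from zero to 45 Gy, with six or more gonads per dose across two replicates. Let those counts decide, and don't leap to 60 Gy, where you can change the location of foci as well as their number.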